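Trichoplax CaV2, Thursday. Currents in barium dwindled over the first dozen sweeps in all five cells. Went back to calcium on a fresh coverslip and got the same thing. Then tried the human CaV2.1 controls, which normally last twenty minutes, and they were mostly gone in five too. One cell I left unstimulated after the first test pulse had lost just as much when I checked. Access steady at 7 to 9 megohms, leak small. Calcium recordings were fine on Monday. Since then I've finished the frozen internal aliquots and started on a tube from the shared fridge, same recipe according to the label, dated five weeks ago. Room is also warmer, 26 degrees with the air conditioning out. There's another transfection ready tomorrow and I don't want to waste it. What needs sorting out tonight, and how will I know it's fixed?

Replace the internal tonight. My best bet is that the ATP and any GTP in that tube have degraded over five weeks in the fridge, and CaV2 channels run down quickly without ATP. The human control failing points to something shared, the calcium run shows it isn't just barium, and the rested cell argues against accumulated inactivation. Steady access and low leak make deteriorating recordings unlikely. The warm room comes second, since it can speed rundown and may be adding to the problem.

Make your usual recipe from scratch, which also covers a mistake in the shared batch. Use powder or trusted frozen stocks for the nucleotides, typically 4 mM MgATP and 0.3 mM GTP, and check that your usual EGTA or BAPTA goes in. Set the pH after adding ATP, which acidifies the solution, and aim for an osmolarity about 10 mOsm below the bath. Filter it and freeze single-day aliquots. Tomorrow, keep the thawed aliquot and filling syringe on ice, and have a way to cool the perfusate to about 22 degrees.

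Start with CaV2.1 before using any Trichoplax coverslips. Give a short test pulse every 15 seconds and compare the current at five and ten minutes with its early peak. Two or three cells lasting close to their usual twenty minutes means you can go ahead. If that happens with the bath still at 26 degrees, the internal was the culprit, and one cell with the old tube at the end of the day would back that up.

Then check Trichoplax CaV2 in calcium, pulsing every 30 seconds. Even with good internal, its barium currents can shrink with successive pulses despite long rests, distorting current-voltage curves. To stop that, program a 50 ms prepulse to -200 mV immediately before every test step, for every ion and channel you compare. Repeat a step to +10 mV with and without it, watching the leak. It should steady the barium peaks and leave calcium unchanged.

If the controls still fade, cool the bath and repeat. If that fails too, make fresh external, flush the lines in case a blocker is lingering, and borrow an internal that is working on another rig. Perforated patch with amphotericin B is the fallback. You can usually buy the new transfection another day or two by keeping the spare dishes in a 28 to 30 degree incubator.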